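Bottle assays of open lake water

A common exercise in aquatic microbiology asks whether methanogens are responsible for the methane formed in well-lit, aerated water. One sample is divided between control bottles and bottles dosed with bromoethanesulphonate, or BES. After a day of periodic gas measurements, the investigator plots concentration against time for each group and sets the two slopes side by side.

Read the gap between the slopes only as the net effect of BES. The compound suppresses methanogens, but it can also raise methane output many-fold where none are detectably active. An unchanged slope could consequently conceal effective inhibition balanced by stimulation.

To judge the methanogens' role, assay their marker gene mcrA and its transcripts before and after incubation, especially in the controls. Absence, given adequate detection limits, suggests that they matter little. Transcription combined with a shallower BES slope suggests that they contribute, but does not establish how much.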